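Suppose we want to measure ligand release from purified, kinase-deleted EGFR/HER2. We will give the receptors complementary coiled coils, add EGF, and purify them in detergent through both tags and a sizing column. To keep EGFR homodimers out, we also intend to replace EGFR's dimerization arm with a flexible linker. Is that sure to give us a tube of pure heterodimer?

Make the replacement, and then measure what you have purified. Exchange EGFR residues 266–281, counting the signal peptide, for a glycine–serine linker, and leave HER2 alone.

You have good reason to bother. With the arm intact, EGFR homodimers can account for around half the dimer particles in cryo-EM, even after all that purification. The homodimer needs EGFR's arm, whereas the heterodimer needs only HER2's. In pull-downs, the replacement sharply reduces EGFR self-association while HER2 still binds. But self-association need not fall to zero, and for cleaning up a purified pool this is the first thing to try, with no guarantee of purity.

So take the very pool you will assay and pass one aliquot over excess HER2-specific resin and another over blank resin. Blot both flow-throughs for both receptors. If substantial EGFR remains once HER2 is gone, use gel filtration to see whether it is dimeric, and account for it before assigning a rate. If EGFR vanishes with HER2 but passes through the blank, go ahead with your release measurements.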